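A signal that takes two steps to appear cannot rule out the first step by its absence. Young brain organoids have an enzyme that activates thyroid hormone, yet the product may never reach the medium, possibly because cells keep or degrade it. Sampling medium makes the enzyme look missing.

Similarly, kidney cells on a chip can die without releasing more of the injury marker KIM-1. The marker must be both made and shed, and some poisons possibly hinder shedding, so they appear harmless.

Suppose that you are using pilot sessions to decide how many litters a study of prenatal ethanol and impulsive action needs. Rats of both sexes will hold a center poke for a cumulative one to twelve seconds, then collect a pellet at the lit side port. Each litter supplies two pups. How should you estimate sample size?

The estimate depends on the outcome, and an early side entry takes two steps. Withdrawal matches hormone production or injury, while arrival matches release. Counting arrivals alone drops cancelled responses, so you might size the study around a faint effect and miss a clearer one.

1. Score incomplete responses, meaning pre-cue withdrawals with a quick return and no side visit, as a main outcome alongside early entries. They are several times more numerous and can show differences that entries miss.
2. Calculate both per trial, excluding correction trials.
3. Separate holds above four seconds, because easy trials dilute effects.
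4. Estimate litter numbers from each outcome's long-hold variability, allowing for similarity between littermates.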